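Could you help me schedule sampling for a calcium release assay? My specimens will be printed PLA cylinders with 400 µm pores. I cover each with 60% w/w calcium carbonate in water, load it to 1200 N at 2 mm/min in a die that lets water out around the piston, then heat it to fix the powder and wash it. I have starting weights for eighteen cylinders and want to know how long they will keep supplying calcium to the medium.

Before scheduling anything, raise the piston speed to 100–200 mm/min and keep it there right up to 1200 N, checking overshoot on a spare. At 2 mm/min you will reach that force yet deposit little carbonate, so brief release could merely reflect a scarce coating. Slow pressing probably drains the slurry until it is too stiff to enter even wide pores. The evidence is preliminary, so compare washed, dried mass gains at both speeds and inspect a cut cylinder. Then choose sampling times from a pilot on the well-coated specimens.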